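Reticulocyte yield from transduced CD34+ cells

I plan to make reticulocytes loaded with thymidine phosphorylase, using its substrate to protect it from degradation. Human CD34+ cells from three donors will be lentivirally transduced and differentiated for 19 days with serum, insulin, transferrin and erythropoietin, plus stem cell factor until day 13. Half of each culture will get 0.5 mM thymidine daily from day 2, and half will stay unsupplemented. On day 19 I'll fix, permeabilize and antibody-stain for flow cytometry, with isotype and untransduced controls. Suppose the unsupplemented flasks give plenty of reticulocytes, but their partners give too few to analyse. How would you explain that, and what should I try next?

Stabilising an enzyme with its substrate works readily for purified protein or non-dividing cells, where nothing depends on DNA replication. Your day 2 progenitors, however, need many divisions. They salvage thymidine into dTTP, which in excess suppresses CDP reduction by ribonucleotide reductase and starves them of dCTP. Deliberate thymidine blocks typically use about 2 mM overnight, so 0.5 mM daily for 17 days could easily inhibit sensitive blood progenitors. Losing just five doublings cuts yield about thirtyfold, before counting cell death.

The expressed enzyme could clear some thymidine, but expression takes time and you keep replenishing the substrate. Its products, thymine and deoxyribose phosphate, might add stress, although that is a less likely explanation for such a large loss. Transduction alone cannot explain it, because the unsupplemented partners grew well.

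The likeliest cause is thymidine-induced S-phase arrest followed by cell death, so this result says nothing yet about enzyme protection. Next, expand without thymidine and add it only as divisions finish, comparing starts around days 12, 14 and 16 at roughly 0.05 to 0.5 mM. That should still cover the protein clearance accompanying terminal maturation. Track viable counts, enucleation and enzyme per reticulocyte. To confirm the cause, treat small early cultures, both transduced and untransduced, and measure DNA content after 24 to 48 hours, with and without roughly 10 to 50 μM deoxycytidine. Early S-phase accumulation relieved by deoxycytidine would identify a thymidine block, whereas toxicity confined to transduced cultures would implicate the enzyme's products.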